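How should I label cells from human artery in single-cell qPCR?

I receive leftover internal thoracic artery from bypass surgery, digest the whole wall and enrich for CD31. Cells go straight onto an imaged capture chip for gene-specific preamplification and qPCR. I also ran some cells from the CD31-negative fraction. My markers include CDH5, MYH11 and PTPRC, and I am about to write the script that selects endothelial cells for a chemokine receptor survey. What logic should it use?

You digested the whole wall, which means your endothelial cells were released among a large excess of smooth muscle. After preamplification, they might all register some MYH11. A script requiring zero MYH11 would then reject good cells along with real contaminants. Fortunately, your CD31-negative fraction should contain the muscle reference needed to tell them apart.

1. Restrict the script to intron-spanning assays, which guard against retained genomic DNA, and to imaged singlets positive for GAPDH and HPRT1.
2. Compute 2^(LoD − Ct), with nondetections as zero. The detection limit, LoD, is commonly 24.
3. Define candidates as CDH5-positive cells, and take clear smooth muscle cells from the negative fraction as references.
4. Stop and inspect each foreign marker in both groups. This matters most. A few candidates with muscle-level MYH11 suggest contaminants or doublets. A low signal across nearly all of them means you need a numerical cutoff. Without that background, exclude on presence.
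5. Start with cutoff = (median candidate Ct + median muscle Ct)/2, accepting it only within a clear gap. Pass candidates whose MYH11 is undetected or has a Ct above it. Label overlapping cells ambiguous.
6. Cross-check both lineages. Passing cells should mostly have ADGRF5 and ADGRL4, with little LGR6 or MRGPRF, and strong signals from both pairs suggest two cells. Validate these mouse-derived markers in your material, replacing any that fail to discriminate.
7. Remove PTPRC-positive cells outright, assuming that assay has no widespread background.
8. Print losses by marker and patient group, with a warning when one rule removes most candidates. Repeat at cutoffs one or two cycles higher and lower, and flag receptors correlated with remaining MYH11. Review thresholds for diseased vessels, where identity markers can decline.

The basis for expecting this background is a small amount of mouse work, so step 4 is your test of whether it applies to humans. It could be transcription or carryover, so don't call a doublet or mesenchymal transition from weak MYH11 alone.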